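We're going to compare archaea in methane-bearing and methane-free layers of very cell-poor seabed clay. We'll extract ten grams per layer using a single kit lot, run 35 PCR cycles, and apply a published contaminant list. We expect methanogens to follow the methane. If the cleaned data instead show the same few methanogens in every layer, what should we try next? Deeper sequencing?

First ask what "cleaned" covers. You would be relying on one means of recognition for every sort of contaminant, and sorts outside its range get counted as zero. Protein workers meet this when an antibody shows a receptor's immature form but, for reasons unknown, misses the mature one, making the total read low.

Your list could similarly understate contamination. A shared laboratory background would make different layers look alike, and more reads would only measure that background more precisely.

I'd sequence controls next. Extraction blanks sometimes contain archaea, including methanogens, which lists assembled from bacterial data don't catch. Even those in your methane-bearing layers would be unproven. Since you haven't started, collect field, drilling-fluid, extraction and no-template controls and run them with your archaeal primers. Testing leftover reagents from that lot afterwards is only a partial substitute. Compare exact variants before filtering, and check that rich samples haven't leaked into blanks. Variants comparably represented in controls are possible contaminants, while those recurring only in clay are probably residents.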